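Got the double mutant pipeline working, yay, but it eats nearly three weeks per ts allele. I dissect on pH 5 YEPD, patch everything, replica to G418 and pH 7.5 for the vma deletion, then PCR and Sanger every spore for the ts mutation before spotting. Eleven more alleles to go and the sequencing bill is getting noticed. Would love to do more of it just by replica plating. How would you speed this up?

Score the ts allele by replica plating to unbuffered YEPD at restrictive temperature, and sequence only the two or three doubles you keep. Your pH 5 YEPD lets some ts mutants, including glc7-12 and rsp5-1, grow at 37°C, so you could misread them as wild type.

1. Test the parents on unbuffered and pH 5 YEPD at 25, 34 and 37°C, since your alleles may differ. You need conditions where the ts parent fails and wild type grows, ideally along with the vma parent.
2. Start all eleven crosses together, then stagger dissections, as sporulated cultures keep for a couple of weeks in the fridge.
3. Skip patching unless colonies are tiny. Replica dissection plates directly to G418, pH 7.5 and pH 5 at 25°C, plus unbuffered YEPD at 25°C and restrictive temperature. Print lightly, and reprint the hot plate after a day if carryover obscures the result.
4. Keep tetrads consistent with 2:2 segregation. The best are those where both Vma+ spores grow hot on unbuffered YEPD, because both vma spores should then carry the ts allele. This works even if the vma deletion itself causes poor growth on that plate.
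5. Spot doubles from independent tetrads on pH 5 YEPD at 25 and 37°C, beside wild type and both singles, while their sequencing runs.

If an allele has no clean plate phenotype, use a restriction digest of the PCR product where the mutation alters a site, or put natMX beside it before crossing.

Do record missing spores. If they are consistently the predicted doubles, you may have synthetic lethality.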